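Percentage strain is meant to put collagen fibrils on a common footing, by relating their stretched spacing to their starting spacing. Yet treating tendon with methylglyoxal shortens the starting spacing, so treated fibrils seem more extensible even when they finish where controls do. Any baseline taken after treatment may already contain an effect of it.

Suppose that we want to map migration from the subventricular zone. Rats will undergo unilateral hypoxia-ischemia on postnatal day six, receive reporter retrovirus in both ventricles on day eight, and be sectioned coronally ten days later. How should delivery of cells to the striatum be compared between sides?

The labeled population is also a baseline set after treatment, and if it shrinks, unchanged arrivals will resemble increased recruitment. It does shrink: the injured side yields fewer labeled cells, probably because the dividing progenitors open to infection are depleted, although stem cells expand.

A fibril can be measured before and after, whereas each brain is sectioned once, so harvest separate pups 48 hours after injection. Divide injured by contralateral labeled counts to obtain R, and budget roughly 1/R times as much injured tissue. At the endpoint, count labeled cells in every destination, correcting for the amount sampled. Report striatal cells both as a number and as a share of that side's total.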